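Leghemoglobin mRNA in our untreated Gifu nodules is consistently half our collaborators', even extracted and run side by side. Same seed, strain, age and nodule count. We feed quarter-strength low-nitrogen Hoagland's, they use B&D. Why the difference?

My best bet is the nitrogen in your feed. B&D is nitrogen-free unless supplemented, whereas "low-nitrogen" Hoagland's covers many recipes, and nitrate can lower leghemoglobin expression without changing nodule number. In Lotus, even 0.5 mM can roughly halve these transcripts within a couple of days. The effect of continuous feeding at that level is less certain, so check it with the experiment below. Ordinary quarter-strength Hoagland's has nearly 4 mM nitrate, so calculate your final concentration, including any ammonium, and ask whether your collaborators add any. Topping up pots without draining them can also concentrate salts, so test both feed and drainage with nitrate strips. The fix is to feed without nitrogen from inoculation onward. Replace calcium and potassium nitrates with calcium chloride and potassium sulfate, and any ammonium phosphate with potassium phosphate.

If your feed is already nitrogen-free or matches theirs in nitrogen, look at the other nutrients. Standard Hoagland's has no cobalt, which rhizobia need for vitamin B12, whereas B&D supplies about 0.1 µM. That matters most with very pure water and clean substrate. Quarter strength also gives about half the phosphate of B&D, and iron or molybdenum may be marginal, depending on your recipe. Match their 0.5 mM phosphate, 10 µM iron and 0.1 µM molybdate, along with their pH.

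One experiment in your own chamber should separate these. Grow plants on your current feed, your feed without nitrogen, B&D, and B&D with nitrogen matched to yours. Use four or five pots each, and harvest mature nodules at your usual age and at the same hour. If expression follows nitrogen, you have the cause. If it follows the base recipe, add back cobalt and the other nutrients individually. If all four stay low against your collaborators' samples, compare light, temperature and waterlogging, and check a second reference gene, since twofold is only one cycle.

If you simply need comparable data, switch to their exact B&D recipe with the next sowing. Meanwhile, run nitrite reductase on the cDNA you already have from both labs. Higher expression in yours would suggest that your untreated nodules are already responding to nitrate, so using them as controls could understate the effect of a nitrate treatment.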